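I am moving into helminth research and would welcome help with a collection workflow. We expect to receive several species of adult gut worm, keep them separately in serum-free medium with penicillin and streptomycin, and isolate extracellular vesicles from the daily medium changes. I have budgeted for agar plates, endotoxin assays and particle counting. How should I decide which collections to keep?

Test every day's spent medium for mycoplasma before you pool it, whichever species it comes from. An enzymatic luminescence kit with positive and negative controls will do, run alongside your plates. Without it, their presence remains unknown, because they seldom cloud medium or grow on standard agar and are invisible to endotoxin assays. Isolation won't rescue a contaminated collection, as they travel with the vesicles.

If a sample is positive, hold that collection back and confirm by PCR. Then try fresh worms, washed and cultured with ciprofloxacin, penicillin, streptomycin and amphotericin B, and test again. Ciprofloxacin stops mycoplasma copying their DNA, whereas penicillin cannot harm them and streptomycin often fails.

Should adult Ascaris suum be among your species, use that combination from the outset. Those cultures need ciprofloxacin, although the reporting amounts to a passing mention. Whether the treatment works for other helminths is unsettled, so your retest will have to show it.

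For the other species, stay with your medium while valid tests remain negative, and keep only collections that pass both the kit and plating.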